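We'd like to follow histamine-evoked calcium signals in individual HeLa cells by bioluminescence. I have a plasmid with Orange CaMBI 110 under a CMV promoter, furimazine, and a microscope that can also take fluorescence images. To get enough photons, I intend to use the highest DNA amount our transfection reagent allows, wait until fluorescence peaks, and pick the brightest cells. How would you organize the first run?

Choose your day and your cells by how evenly the sensor is distributed. Overexpressed Orange CaMBI 110 forms puncta in HeLa cells as well as neurons. Such cells fluoresce but emit little bioluminescence and fail to respond, so maximizing fluorescence could select your least useful cells.

Transfect with a few DNA amounts, including low ones, on staggered days. Starting the next day, score the punctate fraction daily at high magnification. The tentative day 4 target for AAV-transduced neurons cannot be assumed for a plasmid in HeLa cells, so these scores must set your schedule.

Record at the earliest point when fluorescence is diffuse and a spare dish gives measurable light that increases with histamine. Dim, smooth cells can have another day. If they are dotted, start again with less DNA or an earlier session.

For more photons, begin with 100 µM furimazine, a high-aperture 40× lens, no emission filter, 2×2 binning and 2-second frames. Set punctate cells aside before looking at traces and report their fraction, or they will pass for histamine nonresponders.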